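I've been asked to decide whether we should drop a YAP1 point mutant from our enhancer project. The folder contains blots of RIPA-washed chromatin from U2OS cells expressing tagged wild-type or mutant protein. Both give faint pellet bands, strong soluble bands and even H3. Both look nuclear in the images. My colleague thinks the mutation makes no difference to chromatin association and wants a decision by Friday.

I can't drop it on these blots. Even wild type is mostly soluble despite looking nuclear, so RIPA may have stripped both proteins to the same floor. H3 only tells me that histones survived.

I need the complexes secured before lysis. I'll rinse new cultures and crosslink with fresh 1 mM DSP in PBS for half an hour at room temperature, then quench for 15 minutes with about 30 mM Tris pH 8.0. After rinsing comes reductant-free detergent lysis with 6 M guanidine, RNase and protease inhibitors. That should clear actin while leaving linked YAP1 behind. I'll spin cold at 15,000 × g for 10 minutes, wash five times in PBS, and sonicate in LDS with DTT. Ten minutes at 70°C will open the crosslinks.

I'll compare equal cell equivalents, check total expression, and test micrococcal nuclease release, since a mutant could simply be insoluble.

Labs disagree about washout, and the evidence is mainly qualitative, so I want uncrosslinked partners and matched staining. If the proteins still look alike, dropping the mutant becomes more defensible.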